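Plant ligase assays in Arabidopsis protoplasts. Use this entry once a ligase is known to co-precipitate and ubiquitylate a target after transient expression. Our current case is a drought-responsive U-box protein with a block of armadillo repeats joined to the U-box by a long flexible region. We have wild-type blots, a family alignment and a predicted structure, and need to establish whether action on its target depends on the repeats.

1. Build a version missing the whole repeat block first. Changing conserved residues is tempting, but a spoiled fold can hinder an enzyme that manages well without that fold.
2. Place the cut at the block's predicted border and preserve the flexible region. It may contact the target, so a bare U-box can fail for reasons unrelated to the repeats.
3. Transfect wild type, empty vector and an inactive U-box mutant in parallel, because protoplasts have ligases of their own.
4. Score co-precipitation, then separately capture tagged ubiquitin and probe for the target. Binding does not guarantee modification.
5. Check ligase levels. Normal function at similar abundance means the repeats are unnecessary for this target in this system, even if a point mutant fails.
6. After a negative result, move the border and test self-ubiquitylation, since the cut itself may do harm. If the repeats support the overall structure, switch to validated surface substitutions.
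7. Run any later point mutants alongside the deletion. Support for this precaution is slim and comes from overexpressed human proteins, so check it for each ligase.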